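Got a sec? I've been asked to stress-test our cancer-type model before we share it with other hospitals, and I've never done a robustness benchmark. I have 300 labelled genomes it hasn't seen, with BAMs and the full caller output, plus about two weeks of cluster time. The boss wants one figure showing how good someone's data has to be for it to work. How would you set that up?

I'd make the figure accuracy against tumour depth, with one line per purity, since other hospitals know both numbers for their samples.

Pick about 60 high-purity genomes spanning your cancer types and mutation burdens. Downsample them with samtools to 60x, 30x, 15x and 8x, as coverage allows, at original, 40% and 20% purity. Dilute with matched normal reads kept separate from those used as the calling control, then rerun your usual pipeline. That's up to 720 runs, so time one first and trim the grid to fit about a week. Simply deleting VCF rows would miss the selective loss of low allele fraction mutations.

Meanwhile, run cheap VCF tests on all 300 for a supplementary panel. Drop 10% to 90% of calls, and separately add back rejected calls at 0.25, 0.5, 1 and 2 times each sample's PASS count, with five seeds each. Use those real rejects because random SNVs can make a model look misleadingly robust. If they hurt, repeat without their most over-represented substitution and context, since one artefact can cause most of the loss and your tolerance for false calls would then depend on their kind. If calling proves too slow, make this the main figure.

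Agree on acceptable performance beforehand, say within five points of baseline, and draw that line on the plot. Bootstrap confidence intervals by patient, and check quiet tumours separately because they'll probably fail first. Before sharing, try a few genomes called by a partner's pipeline, which may hurt more than low depth does.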